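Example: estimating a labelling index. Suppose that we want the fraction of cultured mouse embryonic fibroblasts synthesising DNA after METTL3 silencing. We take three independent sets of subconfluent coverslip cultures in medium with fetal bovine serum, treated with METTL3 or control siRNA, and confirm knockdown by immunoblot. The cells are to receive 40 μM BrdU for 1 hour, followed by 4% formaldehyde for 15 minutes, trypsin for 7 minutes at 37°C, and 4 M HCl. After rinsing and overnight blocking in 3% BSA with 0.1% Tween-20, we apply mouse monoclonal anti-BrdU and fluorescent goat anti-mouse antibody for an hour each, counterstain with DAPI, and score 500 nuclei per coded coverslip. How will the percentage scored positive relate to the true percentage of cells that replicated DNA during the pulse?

The percentage scored positive should closely match the percentage that replicated DNA during the hour, since this pulse labels S-phase cells well and the acid exposes the incorporated BrdU. Using mouse antibody on mouse cells might seem to invite false positives. However, that problem arises mainly in tissues, where the secondary antibody finds endogenous immunoglobulin. Fibroblasts make none, and these have grown in bovine serum. Any remaining sticking after blocking should be a faint haze, easily distinguished from bright, patterned replicating nuclei. The direct reading therefore holds for both siRNA groups: positive nuclei divided by DAPI-stained nuclei estimates the true fraction, with a counting error of roughly two percentage points per coverslip.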